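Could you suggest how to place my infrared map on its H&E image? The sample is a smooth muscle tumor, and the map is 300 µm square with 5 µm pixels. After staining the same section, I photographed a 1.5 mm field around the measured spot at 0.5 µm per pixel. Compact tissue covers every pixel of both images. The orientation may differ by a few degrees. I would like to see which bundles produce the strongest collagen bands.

Clustering followed by ordinary mutual information should suit these images.

That score becomes misleading when the search includes glass or holes. It can count tissue lying on background as agreement, so whole-slide searches need a penalty for such pairings. Your images contain tissue at every pixel, however. No placement can pair tissue with background, and the penalty would be zero everywhere.

First, downsample the photograph to 5 µm pixels. Run k-means separately on the two images, starting with eight clusters for the spectra and ten for the colors.

Next, move the map across the photograph over a small range of angles, keeping it entirely inside the frame. At each placement, compute the joint label frequencies p(i,j) and their marginals, then evaluate

MI = Σ p(i,j)·log[p(i,j)/(p(i)·p(j))].

Take the maximum. Since muscle bundles can resemble one another, inspect their boundaries in an overlay and repeat with slightly different cluster counts. If the location holds, apply that transformation to your collagen band image and read off the bundles.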